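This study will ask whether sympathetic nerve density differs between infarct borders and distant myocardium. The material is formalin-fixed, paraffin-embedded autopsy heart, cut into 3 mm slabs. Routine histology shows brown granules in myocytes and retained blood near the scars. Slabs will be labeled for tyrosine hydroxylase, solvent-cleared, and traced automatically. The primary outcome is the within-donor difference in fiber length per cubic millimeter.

Tracing requires both dim pigment and bright fibers, because pigment can add false length and weak labeling removes real length. All slabs will therefore receive copper before immunolabeling. The customary post-staining quench suppresses specific fluorescence in cleared blocks, and the missing fibers could be read as denervation.

After dewaxing, delipidation, peroxide bleaching, and washing, slabs will shake in darkness for three hours at room temperature in 10 mM copper sulfate, 50 mM ammonium acetate, pH 5. PBS washes of one hour, one hour, and overnight will follow. No later quench is scheduled, since suppression outlasts weeks of processing.

Support for this order is qualitative and varies between laboratories, so validation will precede the main analysis. Adjacent pieces from both regions will be prepared with and without copper, each with a no-primary control. Background and background-subtracted fiber intensity will be recorded separately at the surface and center under fixed settings.

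If pigment falls and fiber intensity holds, we will trace the cohort, divide length by imaged volume, and subtract each donor's distant density from the border density.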